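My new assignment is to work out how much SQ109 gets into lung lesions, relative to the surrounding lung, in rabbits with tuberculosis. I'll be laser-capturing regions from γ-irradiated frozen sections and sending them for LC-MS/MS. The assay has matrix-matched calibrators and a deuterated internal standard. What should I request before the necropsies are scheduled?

Sections alone won't do. I should expect captured rims to run about tenfold under whole cellular lesion homogenates, and lung about 2.5-fold under its own, leaving my ratio fourfold low. The reason is unsettled, but neither my standards nor working faster will close the gap. For each tissue, I need to multiply by its own homogenate-to-capture ratio. Caseum may have to borrow the lesion factor, which is an assumption, so I'll vary it and keep only conclusions that survive. I'll request anatomically matched, unirradiated homogenates from the same rabbits.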